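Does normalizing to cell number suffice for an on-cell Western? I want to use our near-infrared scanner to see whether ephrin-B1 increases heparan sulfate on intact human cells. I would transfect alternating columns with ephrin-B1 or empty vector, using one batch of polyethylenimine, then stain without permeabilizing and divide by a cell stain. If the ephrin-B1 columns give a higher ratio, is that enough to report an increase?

No, and the main thing to change is the transfection reagent. Polyethylenimine (PEI) reduces surface heparan sulfate staining in HEK293T cells, and ephrin-B1 wells then outshine mock wells without necessarily exceeding normal. Your scanner reads accessible antibody epitope just as a cytometer does. Dividing by cell number cannot restore signal lost from each cell, and sharing one batch of PEI cannot distinguish a true gain from protection against that loss.

Transfect both sets of columns with Lipofectamine, which gives similar ephrin-B1 expression. Add untreated columns, so you can see whether delivery lowers staining in your particular cells, and reserve wells for measuring expression. Stain with 10E4 and an anti-mouse IgM secondary suited to the scanner. Subtract the signal from secondary-only wells, then normalize as planned.

For HEK293T cells, bench observations point to mock, untreated and ephrin-B1 all reading about the same once you switch. Run the plate with Lipofectamine, and report no detectable increase unless the ephrin-B1 columns reproducibly come out higher there.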